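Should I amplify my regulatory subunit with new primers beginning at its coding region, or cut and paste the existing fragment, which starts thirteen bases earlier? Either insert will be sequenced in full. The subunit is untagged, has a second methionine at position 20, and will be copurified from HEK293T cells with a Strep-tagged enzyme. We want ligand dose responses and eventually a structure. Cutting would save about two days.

The standard objection to PCR is polymerase error, which your full sequencing will catch. The more consequential difference is that one route preserves an accidental piece of the old plasmid just ahead of the gene. Such pieces can influence where a protein begins, probably by promoting initiation at an internal codon. Neither correct sequencing nor successful assembly with a partner rules that out.

With cut and paste, your enzyme might collect mainly subunits lacking nineteen residues. If these residues sense the ligand, the dose response would flatten, and their absence from a later map could pass for flexibility. The two misleading results would seem to support each other.

Take the PCR route. Plenty of leaders do no harm, and the evidence is narrow, but a remnant this small can be enough to make truncated protein dominate. Place a clamp, cloning site and Kozak element directly before the native start, without altering codon two or adding a tag there. Order one extra primer to make a version starting at methionine 20. Run the purified complexes in adjacent lanes, looking for a lone band roughly 2.1 kDa above the shortened one. Then compare their specific activities and ligand responses with those of the enzyme alone before committing microscope time.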